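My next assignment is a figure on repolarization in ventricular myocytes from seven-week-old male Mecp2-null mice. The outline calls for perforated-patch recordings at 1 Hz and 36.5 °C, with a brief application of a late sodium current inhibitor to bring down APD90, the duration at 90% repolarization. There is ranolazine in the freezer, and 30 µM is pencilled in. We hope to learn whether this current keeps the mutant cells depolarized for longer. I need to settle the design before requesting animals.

First, I'll replace the pencilled-in ranolazine with 10 µM eleclazine. In exactly this preparation, eleclazine brings APD90 down, while 30 µM ranolazine pushes it up. It's tempting to think that ranolazine must be safe where there's hardly any IKr potassium current to block, but it prolongs anyway. Perhaps it affects other currents, though that is an untested idea. Showing late current inhibition in voltage clamp wouldn't save the design, because the drug does inhibit it.

Next, the animal request needs wild-type brothers whose cells also get eleclazine. Their APD90 can drop by a comparable fraction, so I can't read a mutant response as a sign of excess current.

For every cell I'll work out the percentage change from its own baseline and set that against vehicle cells held for equally long.

I also need shortening from a structurally unrelated selective blocker before the legend can say that late current contributes. I'll request enough mice of both genotypes for three arms: vehicle, eleclazine and the second blocker.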